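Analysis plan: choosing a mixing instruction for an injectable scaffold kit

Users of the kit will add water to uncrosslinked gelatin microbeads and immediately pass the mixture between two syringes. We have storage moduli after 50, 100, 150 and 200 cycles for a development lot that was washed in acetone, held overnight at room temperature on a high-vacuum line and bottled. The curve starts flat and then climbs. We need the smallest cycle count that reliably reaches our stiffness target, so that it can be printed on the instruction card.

First, repeat the curve with air-dried beads. High vacuum slows their hydration even without heat, so the early cycles in the existing data were probably spent partly on beads too dry to bond. Fitting that curve could overstate the mixing required.

1. Spread freshly washed beads thinly and ventilate them for 24 hours at atmospheric pressure, 25 °C and about 25% relative humidity. Confirm stable mass and seal them, with no final evacuation.
2. Check that the powder absorbs 20 µL of water in about a second.
3. At each cycle count, mix three samples of 400 mg with 1.6 mL of water at one cycle per second and 25 °C. Match bead size and trapped air, since either can shift stiffness severalfold.
4. Read the modulus immediately at 25 °C, 1 Hz and 0.5% strain. Select the lowest count that clears the target with allowance for scatter.

The printed count will apply only to air-dried powder. Remaining development stock will need 60 minutes in water before mixing, and its own curve measured after that rest.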